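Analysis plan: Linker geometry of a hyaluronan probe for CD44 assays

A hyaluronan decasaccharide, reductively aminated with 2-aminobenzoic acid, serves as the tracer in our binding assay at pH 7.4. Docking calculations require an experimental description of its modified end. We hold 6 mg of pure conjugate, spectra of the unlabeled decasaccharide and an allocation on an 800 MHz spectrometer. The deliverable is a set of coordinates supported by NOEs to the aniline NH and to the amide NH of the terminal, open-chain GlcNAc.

The conventional choice would be pH 6, or a calculated compromise just below 8, but either is likely to be too low for seeing both protons at their best. Protonation seems to keep the aniline NH exchanging well into alkaline solution, and the amide can outlast its predicted limit of pH 9. Their rates are equal at pH = [pKw + log10(kA/kB)]/2, where kA is the aniline's acid-catalyzed constant and kB is the amide's base-catalyzed constant. Misjudging each tenfold can displace the answer by a full unit, so estimates will not bound our search.

Conditions will be chosen first. The tracer, in 95% H2O and 5% D2O, will be examined by 1D NMR at the NOESY temperature, every half unit from pH 6 to 8.5 and every 0.2 unit from 8.6 to 10. We anticipate an optimum near 9.4, although that expectation is based on the tetrasaccharide alone. Each linker proton will be tracked on its own, since the internal amides may fade at different points. An exchange rate k broadens a line by roughly k/π Hz. We will acquire the NOESY where the less intense of the pair is best, cooling if necessary.

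Relevance to the assay will be tested next by assigning proton and carbon shifts at both the working pH and pH 6. Close agreement will support docking the coordinates at pH 7.4. Marked differences will flag them as possibly specific to alkali.

For modeling, residues that retain the shifts of the unlabeled sugar will be given known hyaluronan geometry. That reference will stay near pH 6 to avoid epimerization and degradation. The open chain will be represented by multiple conformers, fitted jointly to its NOEs and three-bond couplings.

Finally, we will determine NH temperature coefficients. A shallow slope for the aniline NH would point to hydrogen bonding with the neighboring carboxylate.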